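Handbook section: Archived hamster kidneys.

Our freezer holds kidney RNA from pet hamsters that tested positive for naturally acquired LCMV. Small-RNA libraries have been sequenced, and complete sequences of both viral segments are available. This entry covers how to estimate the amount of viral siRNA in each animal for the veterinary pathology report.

1. Align locally to hamster and virus, counting multimappers once. Allow three soft-clipped bases and include them in read length, because end-to-end alignment can discard or disguise an added base.
2. List the dominant viral reads. LCMV can produce abundant 20-nt terminal RNAs bearing a non-templated 5′ G, apparently without Dicer. Their longer forms inflate a plain 21–23-nt count, and RISC purification does not clear them. The evidence is limited, so confirm their presence in hamster.
3. Flag reads with that G at either end of either segment. Look for a trailing C in reverse-strand records, and check whether the reference includes the base, since it would then align unclipped.
4. Retain every other terminal read, because likely siRNAs cluster there too.
5. Report 1,000,000 × unflagged viral 21–23-nt reads ÷ hamster miRNA reads. Give the value with flagged reads as well, since some could be real Dicer products.
6. Write "candidate siRNA-sized reads" unless both strands peak near 22 nt, because falling within the window does not establish origin.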